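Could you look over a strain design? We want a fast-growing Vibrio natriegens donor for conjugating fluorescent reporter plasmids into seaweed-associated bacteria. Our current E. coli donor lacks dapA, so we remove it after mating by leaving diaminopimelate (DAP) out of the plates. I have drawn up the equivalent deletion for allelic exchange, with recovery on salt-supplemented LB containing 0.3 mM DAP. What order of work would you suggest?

Put a complementing gene in first, and establish whether this donor is feasible. Added DAP does not appear to rescue loss of DAP synthesis in V. natriegens, possibly because import is poor, so your counterselection may return only wild type.

1. Check the genome for additional dapA-like genes, and identify the deletion that removes the last activity.
2. Introduce dapA under a tightly regulated promoter on a compatible plasmid that lacks your homology arms.
3. Make the deletion with that copy switched on and its plasmid under selection. Edit an empty-vector strain on DAP alongside it.
4. Confirm the deletion by PCR from outside the arms and by sequencing.
5. Switch the copy off and compare growth across DAP concentrations, including zero, with lysine, threonine and methionine present. Keep an expressing culture as a positive control.

Attempt to cure the plasmid only if growth after shutoff is sustained and depends on DAP. Otherwise, choose another counterselection, because a donor expressing dapA will survive on your DAP-free plates.

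The concern rests on failed constructions at earlier pathway steps in one background, without uptake measurements. Step 5 tests it for your strain.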